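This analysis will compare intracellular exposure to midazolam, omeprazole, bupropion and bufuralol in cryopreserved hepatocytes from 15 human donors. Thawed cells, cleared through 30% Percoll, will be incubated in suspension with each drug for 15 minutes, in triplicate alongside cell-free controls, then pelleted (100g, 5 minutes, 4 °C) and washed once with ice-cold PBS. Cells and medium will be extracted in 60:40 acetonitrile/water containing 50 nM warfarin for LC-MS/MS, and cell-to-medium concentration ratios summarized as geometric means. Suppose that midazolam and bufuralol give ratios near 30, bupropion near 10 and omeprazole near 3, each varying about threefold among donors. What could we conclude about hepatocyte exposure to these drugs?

Solvent extraction recovers drug that was free in the cytosol, bound to proteins and membranes, or trapped in acidic organelles, so the ratio measures total cellular accumulation. Could it still be changing at 15 minutes? All four drugs are small and highly permeable, and should distribute into suspended cells within a few minutes. Metabolism continues, but once distribution has settled, cell and medium concentrations fall together. Because both are measured, modest differences in sampling time should have little effect beside a tenfold spread between drugs.

We will therefore conclude that hepatocytes accumulate all four, with total exposure relative to medium about ten times higher for midazolam and bufuralol than for omeprazole, and bupropion intermediate. This fits membrane and protein binding of lipophilic midazolam, binding plus lysosomal trapping of the bases bufuralol and bupropion, and weaker binding of omeprazole. The contrast between the extremes exceeds the threefold donor variation, although neighbouring drugs' ranges may overlap. Geometric means and donor ranges will be reported as total ratios, which do not imply equally elevated unbound concentrations.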